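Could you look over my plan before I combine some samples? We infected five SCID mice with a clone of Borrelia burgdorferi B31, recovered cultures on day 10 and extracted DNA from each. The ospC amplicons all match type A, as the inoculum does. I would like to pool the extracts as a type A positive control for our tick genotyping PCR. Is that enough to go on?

Yes, your plan is sound. A clonal infection becomes a mixture of types this quickly when the gene being typed is rewritten from silent copies. That happens at the vmp expression locus of Borrelia hermsii, even in mice without antibodies, so most day-10 cultures of that organism should be expected to be mixed.

You are typing ospC in B. burgdorferi. It is a single-copy gene with no silent cassettes feeding it, and a clone keeps its ospC type over an infection like yours. Your organism does diversify vlsE, but that locus has no part in your assay.

Give the reads your normal quality check, then pool the five extracts and measure the DNA concentration. Run a dilution series in the genotyping PCR with a no-template control, and pick a working dilution that amplifies reliably. Freeze single-use aliquots labeled as type A, and store them away from your tick samples. You do not need an earlier collection or a search for minority types.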